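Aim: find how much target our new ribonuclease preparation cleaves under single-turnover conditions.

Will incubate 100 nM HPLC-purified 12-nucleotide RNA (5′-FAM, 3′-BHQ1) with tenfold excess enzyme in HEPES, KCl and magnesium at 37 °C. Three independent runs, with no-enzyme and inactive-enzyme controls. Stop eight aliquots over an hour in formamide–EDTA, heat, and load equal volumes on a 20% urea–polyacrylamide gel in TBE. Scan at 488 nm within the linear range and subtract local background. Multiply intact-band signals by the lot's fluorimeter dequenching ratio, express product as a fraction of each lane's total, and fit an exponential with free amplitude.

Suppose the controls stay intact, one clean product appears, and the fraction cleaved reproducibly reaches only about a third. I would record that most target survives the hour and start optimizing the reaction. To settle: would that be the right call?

The figure of one third depends on both the cleavage reaction and the conversion of fluorescence into amounts, so either could produce a low value. Contaminating nuclease is unlikely given the intact controls and single product. Slow product release should not limit cleavage with tenfold excess enzyme, formamide and EDTA should stop a magnesium-dependent reaction, and detector saturation has been excluded. A largely inactive preparation or an inaccessible RNA population remains possible, but only if the quantification holds.

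Some correction is needed, because intact RNA carries its quencher while the visible product does not. However, the ratio was measured in solution and is being applied inside a urea gel. In solution, a short flexible RNA can bring FAM and BHQ1 into contact, giving very strong quenching. Denaturing conditions weaken that contact and extend the chain, so the intact band may be much less quenched, although some energy transfer will persist across twelve nucleotides. Multiplying by the solution ratio would then exaggerate the surviving substrate. The controls would still read as entirely intact under any multiplier, and every run would repeat the error.

The distortion could reverse the conclusion. As a rough illustration, if the fluorimeter ratio were twenty and the true gel ratio four, intact RNA would be overcounted fivefold. An apparent one third cleaved would then correspond to about 70 percent. An exponential with free amplitude could absorb much of this distortion without looking obviously wrong.

Recording that most target survives therefore carries a serious risk of understating the enzyme's activity. A mismatch in the correction is likely, although its size is uncertain. Before optimizing, make one change to the analysis: use the existing scans to calculate survival as each uncorrected intact band divided by the equally loaded no-enzyme band on the same gel, which cancels the quenching factor. If about two thirds remains, optimization is justified, whereas a much smaller remainder would implicate the correction.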